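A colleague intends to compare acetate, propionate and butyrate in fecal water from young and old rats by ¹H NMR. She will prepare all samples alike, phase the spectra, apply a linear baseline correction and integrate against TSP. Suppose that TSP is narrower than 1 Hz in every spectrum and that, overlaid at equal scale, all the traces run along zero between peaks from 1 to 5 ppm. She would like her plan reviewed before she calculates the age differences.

Her plan is sound. Integration of rat fecal spectra goes wrong when a broad background lies beneath the peaks, as it does in unfiltered fecal water and Bligh–Dyer extracts. That background varies between samples and gets counted as metabolite. A narrow TSP line would not exclude it, since the two can occur together.

What decides this case is that every trace also sits at zero between peaks across 1–5 ppm, where the background would mainly appear. There is no extra area to remove, and she can proceed in the ordinary way.

1. Phase each spectrum, set TSP to 0 ppm and apply the linear baseline correction.
2. Locate the acetate singlet near 1.92 ppm, the propionate triplet near 1.06 ppm and the butyrate triplet near 0.90 ppm. Inspect each for overlap with neighboring peaks, and use another resonance or peak fitting where needed.
3. Integrate with consistent limits across all animals, and integrate TSP in each spectrum.
4. Divide each metabolite area by the TSP area, multiply by nine over the number of protons in the signal, and multiply by the TSP concentration. Each of these three methyl signals represents three protons. As in any quantitative NMR, allow for incomplete relaxation if the delay is short.
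5. Account for dilution and the mass of feces extracted, using the same basis for both ages. The results describe what the preparation recovered, and extraction losses are a separate matter.
6. Compare the young and old groups with the planned statistical test.

Adding an ultrafiltration step would cost time and might lose metabolites, with no background to remove in return. Subtracting a local minimum from each point would also offer nothing and could shave off real signal. She should keep her preparation and integrate as proposed.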